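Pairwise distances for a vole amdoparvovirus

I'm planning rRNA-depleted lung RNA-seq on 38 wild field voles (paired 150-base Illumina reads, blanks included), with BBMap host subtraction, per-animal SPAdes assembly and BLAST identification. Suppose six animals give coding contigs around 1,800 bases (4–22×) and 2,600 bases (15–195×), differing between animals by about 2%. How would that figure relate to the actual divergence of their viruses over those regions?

A 2% distance means about 36 differences over 1,800 bases and 52 over 2,600. Could assembly create that many? Illumina errors run at roughly 0.1–1% per base read, and consensus removes nearly all of them, leaving perhaps a few where coverage approaches 4×. That would add around a tenth of a percentage point to the shorter contig and almost nothing to the longer. Separate assemblies prevent joining sequences from different animals. Co-infecting variants could be blended within one vole, but their bases would still be real viral variation, which matters more for haplotypes than for overall distance.

The figure should closely reflect actual divergence, so the animals' consensus viruses differ by about 2% over those regions.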